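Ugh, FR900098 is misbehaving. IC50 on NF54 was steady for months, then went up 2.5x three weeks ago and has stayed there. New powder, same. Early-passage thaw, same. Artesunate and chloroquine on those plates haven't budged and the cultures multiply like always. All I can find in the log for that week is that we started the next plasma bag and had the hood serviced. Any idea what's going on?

My bet is the plasma bag. Your checks largely clear the drug and parasites, leaving these possibilities:

1. Most likely, it supplies more salvageable lipid, probably geranylgeraniol. Even 10% plasma can provide enough to partly bypass DXR inhibition without changing normal growth.
2. It reduces uptake. FR900098 relies on parasite-induced red cell channels, which your controls don't need.
3. Its anticoagulant or glucose content differs, altering uptake or pathway flux, so compare bag labels.

Run parallel curves in current plasma, old or different plasma, and 0.5% Albumax with hypoxanthine, using the same red cells. Include fosmidomycin, which should shift too. To check salvage, also delipidate some of each plasma, dialyze, and supplement those media with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. IC50s should fall and converge, though neither these media nor Albumax are salvage-free.

If the shift follows the bag, replace it, flag these three weeks' results, and pool and pretest future bags with FR900098. If it doesn't, check red cell and RPMI lots next.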